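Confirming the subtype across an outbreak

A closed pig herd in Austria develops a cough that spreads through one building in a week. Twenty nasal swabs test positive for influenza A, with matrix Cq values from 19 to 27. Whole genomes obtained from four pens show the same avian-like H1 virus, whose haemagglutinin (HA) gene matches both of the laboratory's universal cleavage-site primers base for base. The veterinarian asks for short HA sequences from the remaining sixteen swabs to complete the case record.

The routine universal assay is the right choice here. Amplify the sixteen extracts under its established conditions, including an already sequenced extract as a positive control and water as a negative control. Purify the products, sequence them, and compare the reads with the herd's genomes and with lineage references.

Pig samples do sometimes need another approach. Universal HA primers validated mainly on avian influenza can fail on most European swine swabs, however much virus is present, and the likely cause is mismatch at the binding sites. Where primer fit is poor or unknown, a pool containing one short-amplicon pair for each circulating swine lineage is the better starting point. In this herd, the binding sites have already been read and match exactly. The remaining swabs come from the same brief outbreak and contain ample RNA, so designing a pool would add work for little gain.

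Report the subtype and broad lineage for each swab. Any finer clade assignment should rest on the full-length sequences.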